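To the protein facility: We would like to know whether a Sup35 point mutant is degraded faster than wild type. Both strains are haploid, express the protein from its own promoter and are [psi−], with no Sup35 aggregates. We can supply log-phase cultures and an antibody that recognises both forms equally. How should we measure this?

Reply: You would be inferring one process from the amount left in a pool, which is unsafe if material can also leave by another route. In cells with a weak [PSI+] prion, for instance, soluble Sup35 falls after translation stops because aggregates go on collecting it. That fall could pass for degradation, or conceal release from the aggregates.

Capture needs existing aggregates, however, and your strains have none. An ordinary cycloheximide chase will do. Sample just before adding the drug and at intervals afterwards, load equal culture volumes, and blot within the antibody's linear range. Express each band as a fraction of its starting value, and compare the decay curves across replicate cultures.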